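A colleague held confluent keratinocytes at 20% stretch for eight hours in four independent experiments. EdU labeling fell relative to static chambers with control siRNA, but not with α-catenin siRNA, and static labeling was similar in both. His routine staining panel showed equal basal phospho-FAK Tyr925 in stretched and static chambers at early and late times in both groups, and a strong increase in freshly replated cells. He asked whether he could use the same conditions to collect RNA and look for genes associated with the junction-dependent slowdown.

He can go ahead with those conditions. A plain stretch comparison becomes misleading when the membrane also activates focal adhesion kinase (FAK) through matrix attachments. That signal favors proliferation and can cover up inhibition from junctions, in which case the comparison and the knockdown both need a FAK inhibitor present before and during stretch.

Here, stretch left FAK phosphorylation unchanged, and the replated cells show that the stain could detect an increase. This is a reading of the signal itself, which a mere scarcity of focal adhesions would not provide. The fall in EdU also indicates that strain reached the cells. Adding an inhibitor would bring its own transcriptional effects with nothing to unmask.

He should collect RNA from matched stretched and static chambers for each siRNA, keeping density, calcium and timing as before. He should then test the interaction between stretch and knockdown, with experiment as a blocking factor. Genes whose response disappears without α-catenin are his candidates.

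Stretch responses vary among laboratories and epithelia, so he should repeat the phosphorylation check if he changes the line or coating.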